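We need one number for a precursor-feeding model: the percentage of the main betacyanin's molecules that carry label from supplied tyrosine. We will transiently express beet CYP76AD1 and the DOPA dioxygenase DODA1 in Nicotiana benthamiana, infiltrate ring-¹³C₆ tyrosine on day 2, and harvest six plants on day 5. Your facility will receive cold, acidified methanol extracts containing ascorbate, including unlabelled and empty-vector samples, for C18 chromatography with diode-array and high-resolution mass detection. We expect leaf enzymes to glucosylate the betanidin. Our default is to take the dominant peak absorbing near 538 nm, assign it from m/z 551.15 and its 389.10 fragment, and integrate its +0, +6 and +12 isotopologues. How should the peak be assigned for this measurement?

The first thing to consider is what your criteria identify. Absorbance near 538 nm, m/z 551.15 and loss of a hexose to give 389.10 indicate a betanidin hexoside. They do not establish betanin itself, since leaf enzymes could glucosylate the 5- or 6-hydroxyl, and each product has a C15 epimer with the same masses.

Would that ambiguity alter your number? All of these isomers contain the same core, built from two tyrosines, and neither sugar position nor epimerization changes its carbons. You need the labelled fraction of the main pigment, whichever isomer that is, so resolving the linkage would only refine its name. Free betanidin also absorbs in this region, but it lacks the 551.15 precursor, so your criteria already exclude it.

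Loss of label during synthesis would matter more, because DODA1 opens the labelled ring. However, that cleavage and the subsequent cyclization retain all six ring carbons in betalamic acid, and cyclo-DOPA retains its six too. Molecules with zero, one or two labelled halves should therefore appear at m/z 551.15, 557.17 and 563.19. Natural isotope abundance contributes negligibly at +6, carbon-13 isotopologues essentially coelute, and your unlabelled and empty-vector extracts will reveal background ions at those masses. Decarboxylated breakdown products fall at other masses, and your extraction limits their formation. Pigment made before feeding or from endogenous tyrosine adds to +0, but it belongs in the denominator of the percentage you describe.

Assign the peak by your default method and report it as the dominant betanidin hexoside. For each plant, divide the summed +6 and +12 areas by the summed +0, +6 and +12 areas, multiply by 100, and use the mean of the six plants in your model.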